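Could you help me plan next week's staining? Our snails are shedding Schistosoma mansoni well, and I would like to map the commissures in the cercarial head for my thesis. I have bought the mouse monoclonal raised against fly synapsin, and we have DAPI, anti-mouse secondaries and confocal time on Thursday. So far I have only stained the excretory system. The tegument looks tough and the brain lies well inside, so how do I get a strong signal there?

The choice that matters most is to leave out Proteinase K, even if it served you well for the excretory system. The tegument makes digestion tempting, but it impairs staining with your antibody, probably by cutting up the epitope. Use a long fixation and detergent instead.

1. On Monday, add an equal volume of 8% formaldehyde in artificial pond water to the cercariae and mix vigorously. Leave them in this 4% fixative for 2 hours, rather than the 20–25 minutes used for other markers.
2. Rinse with PBSTx (PBS containing 0.3% Triton X-100). Let the animals settle, or spin them for a few seconds.
3. Incubate for 20 minutes in 1% SDS in PBS. I would work at room temperature, since cold SDS precipitates.
4. Rinse with PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Leave them in anti-synapsin overnight at 4 °C.
6. On Tuesday, wash for more than 2 hours, then add fluorescent secondary at 1:400–1:500 for another night at 4 °C.
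7. On Wednesday, wash, counterstain with DAPI and mount.

On Thursday, you should find a central neuropil enclosed by nuclei, longitudinal cords joined by commissures in the head, and two cords in the tail.

If they are dim, resist adding a digest. Repeat with a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. This reportedly improves signal-to-noise.

Keep the enzyme out if you later add anti-tubulin, too. Just five minutes at 2 µg/mL often erases its neural labeling while the flame cells still look excellent.

Support for this recipe is qualitative, and it is unknown how much the fixation and the SDS each contribute. You can check by varying one at a time in spare aliquots.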